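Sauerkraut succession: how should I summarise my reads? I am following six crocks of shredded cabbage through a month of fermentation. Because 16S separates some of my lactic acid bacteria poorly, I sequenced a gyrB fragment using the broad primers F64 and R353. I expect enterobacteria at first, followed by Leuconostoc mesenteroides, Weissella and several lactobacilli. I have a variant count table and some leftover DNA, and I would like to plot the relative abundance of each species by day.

Sum two genes for every species: gyrB and its paralogue parE, which these primers also amplify in Firmicutes. In the Leuconostoc family, parE typically accounts for 60–90% of the reads. A conventional gyrB-only analysis would shrink those counts roughly 2.5- to 10-fold while leaving enterobacterial counts untouched. Your Leuconostoc phase would look weaker than it was, and the enterobacteria would seem to linger.

Start by pulling both genes out of several genomes for each species you anticipate. Keep just the amplicon region, tagged by species and gene. Search all variants against the two genes together, with identity limits based on how much your references differ within and between species. A habitual 98% limit is risky, because gyrB identity within a species can drop to about 94%.

The value to plot for each crock and day is:

(gyrB reads of the species + parE reads of the species) / (gyrB and parE reads of the whole sample).

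Resist halving it. The worry that two targets will exaggerate a species is reasonable, but in practice those that give mostly parE are not generally overestimated.

Next, work out parE / (gyrB + parE) for every species in every sample. Lactobacilli differ widely in this fraction, and I would not assume that values from meat species apply to yours. Within one species it should hold fairly steady, so investigate swings well beyond 10–15 percentage points for low counts or misassignment. Should you also tally lineages, keep the genes apart so that one strain is not counted twice.

Finally, test the approach, since the support for it in vegetable ferments is thin. Run a mock community, and use your spare DNA for genus-level 16S or species qPCR. With qPCR, scale each proportion by total bacterial load, regress against the qPCR result on log axes, and look for species with one-sided residuals. The plot will be semiquantitative: Leuconostoc may still read low, Lactococcus may read high, and uncharacterised genera may not appear.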